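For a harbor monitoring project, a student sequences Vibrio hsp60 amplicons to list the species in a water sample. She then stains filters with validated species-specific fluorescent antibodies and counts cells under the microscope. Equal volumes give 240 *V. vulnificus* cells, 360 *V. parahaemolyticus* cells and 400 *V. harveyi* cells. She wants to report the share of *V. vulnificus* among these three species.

**When would a *V. vulnificus* share probably be inflated?**

It tends to run high when calculated from community hsp60 reads. Like *V. cholerae*, this species carries the gene on both chromosomes, which may contribute along with primer affinity.

**Does that affect her figure?**

It does not. Sequencing supplied only the species list. Her numbers come from microscopy, where each cell counts once regardless of its gene copies.

**What should she report?**

She should report 240/1,000, or 24% of cells among the three species, with the usual counting uncertainty and no amplification correction.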